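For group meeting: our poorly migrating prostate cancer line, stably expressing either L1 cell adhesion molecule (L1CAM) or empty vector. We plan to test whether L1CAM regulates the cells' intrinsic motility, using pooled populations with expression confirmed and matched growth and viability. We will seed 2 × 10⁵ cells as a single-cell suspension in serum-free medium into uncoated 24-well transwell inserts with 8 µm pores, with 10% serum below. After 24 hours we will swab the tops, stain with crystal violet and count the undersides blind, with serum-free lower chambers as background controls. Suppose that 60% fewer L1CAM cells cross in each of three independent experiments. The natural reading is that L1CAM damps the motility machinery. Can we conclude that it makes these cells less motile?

The underside count records cells that have attached to the membrane, moved away from their neighbours, passed through an 8 µm pore and remained attached below. A reduction at any of these steps lowers the count.

Matched growth and viability make a difference in cell number an unlikely explanation. Pooled populations address clonal quirks, blind counting addresses scoring bias, and the serum-free lower chambers show how much crossing occurs without attractant. A repeated 60% reduction would therefore be credible, leaving the question of which step it reflects.

A standard 24-well insert has an area of about 0.33 cm². A rounded cell 15 µm across covers about 180 µm², so 2 × 10⁵ cells cover roughly 0.36 cm². The cells will thus settle into an essentially complete layer, touching one another even before they spread.

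That matters because L1CAM is an adhesion molecule that binds L1CAM on neighbouring cells. Over 24 hours, expressing cells could form clusters or a cohesive sheet from which individuals escape into the pores less often. Their motility machinery could be entirely normal, or even more active, and fewer would still cross. Starting with a single-cell suspension does not prevent adhesion after settling. Nor does subtracting the serum-free background correct for it, since cohesion would also restrain the serum-driven movement.

Cohesion has not been shown to occur here, but it follows directly from the protein's function and predicts the same result as reduced intrinsic motility. Separating the two requires observing cells that have no neighbours to hold them.

The transwell result alone would therefore show reduced crossing under crowded conditions, without establishing that the cells are intrinsically less motile. That claim should be tested by time-lapse tracking of sparsely plated cells from both populations, on the same surface and in the same serum-containing medium, scoring speed only while cells are free of contact. Slower isolated L1CAM cells would support the motility interpretation.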